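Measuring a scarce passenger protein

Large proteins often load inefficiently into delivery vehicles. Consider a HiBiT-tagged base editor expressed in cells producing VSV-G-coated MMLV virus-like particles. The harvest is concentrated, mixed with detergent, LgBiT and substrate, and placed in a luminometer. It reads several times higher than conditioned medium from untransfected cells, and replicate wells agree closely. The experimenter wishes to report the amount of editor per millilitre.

First make about three independent batches identically, but with untagged editor. The particles themselves can generate luminescence, so a medium blank, which lacks them, may leave a wholly false positive.

Measure p30 capsid in every batch, read all batches together in the linear range, and subtract buffer. Scale each untagged reading to the tagged sample's p30 input, then subtract their mean from the tagged reading. Convert the remainder with a standard curve only if it exceeds three standard deviations of those scaled controls. Otherwise, report the editor as undetected above particle background.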